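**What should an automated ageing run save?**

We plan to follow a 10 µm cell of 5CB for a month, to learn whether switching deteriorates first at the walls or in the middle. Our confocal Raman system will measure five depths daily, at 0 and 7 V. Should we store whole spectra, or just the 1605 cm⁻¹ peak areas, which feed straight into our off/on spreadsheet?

**Best answer**

You are applying something that affects both the property of interest and the means of observing it. A single output then blends the two. Spinal injury researchers meet this when a gene deletion spares nerve fibres in mice but worsens walking, probably by weakening the dopamine signal that drives those circuits. Walking alone gives the wrong verdict on the tissue.

Your peak area similarly depends on more than orientation. Switching alters the refractive index, which changes the focus and the collected signal unequally across the cell. A depth with little optical loss gets a smaller ratio, and could be wrongly labelled the first to degrade.

Store whole spectra, making sure that they reach down past 625 cm⁻¹. That 5CB band is insensitive to polarisation, so it tracks the optical change. For every depth, day and voltage, divide the 1605 cm⁻¹ area by the 625 cm⁻¹ area, and feed those quotients into your off/on spreadsheet.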